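Dear student,

Abundance filters are meant to clear spurious sequences from bacterial surveys. It's tempting to tighten one until an artificial control community shows the right diversity. But that control's members are all plentiful, whereas natural communities contain rare ones, which the filter can erase. A standard fitted to easy examples penalises the difficult ones. That brings me to your plan.

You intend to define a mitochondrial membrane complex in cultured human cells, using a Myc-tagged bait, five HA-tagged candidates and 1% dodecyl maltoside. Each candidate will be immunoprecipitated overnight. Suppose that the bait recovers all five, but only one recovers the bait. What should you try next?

Before shortening your list, ask whether your standard suits only the easiest members, since its mistakes would then all fall on the others. Your two-way partner resembles the plentiful bacteria, and the other four may be the rare ones. Genuine trypanosome subunits can work in just one direction, for reasons still untested, so you might discard four real components. Reports from other labs are mixed, and you'll need to check your complex.

Unlike the surveyor, you have an independent test handy. Run native gels, including untagged cells because anti-HA can light up a large, misleading band. Keep candidates that repeatedly co-migrate with the bait and specifically co-precipitate, whatever the reverse experiment says. Should a band be missing, dilute the detergent towards 0.08% and below before retagging or calling that protein merely associated. Human complex IV can shed a subunit while remaining assembled, though labs disagree on the concentration, so blot for bait and candidate at every dilution.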